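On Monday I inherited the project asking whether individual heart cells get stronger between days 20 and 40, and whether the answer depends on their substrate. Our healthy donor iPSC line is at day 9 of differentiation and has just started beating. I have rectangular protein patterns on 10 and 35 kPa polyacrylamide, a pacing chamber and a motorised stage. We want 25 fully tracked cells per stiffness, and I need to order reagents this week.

I need enough lactate medium to last through day 40, because these cells should stay in it after purification. Switching back to glucose would flatter my first recording, then probably bring earlier weakness and death, worst at 35 kPa. That would look just like a stiffness effect.

On day 12 I'll change to RPMI 1640 without glucose, containing glutamine, B27 with insulin and 4 mM sodium DL-lactate. Day 17 replating uses this too, with one day of 5 µM Y-27632 and 5% KnockOut Serum Replacement. After that I feed every 48 hours.

About one cell in three may last on the soft gels, so I'll store 75 positions there. The stiff gels need more, with a pilot setting the number. On days 20, 30 and 40 I'll verify capture at 1 Hz, since cells on stiff gels often beat faster. I'll plot the geometric mean of each cell's fold change next to retention.

Not every lab sees this benefit, so the pilot gets glucose-fed sister gels at both stiffnesses, followed to the end.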